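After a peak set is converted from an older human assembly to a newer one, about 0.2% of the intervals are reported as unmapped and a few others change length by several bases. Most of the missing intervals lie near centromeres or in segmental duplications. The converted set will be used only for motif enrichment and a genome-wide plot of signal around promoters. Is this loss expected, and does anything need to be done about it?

Yes, that loss is expected, and you can carry on with the converted set. Centromeres and segmental duplications are among the regions most heavily revised between human assemblies, so some intervals there have no single clean equivalent. Peaks in those places are also often mapping artefacts. The small length changes reflect insertions and deletions between the assemblies, and neither effect will noticeably alter motif enrichment or an average promoter profile.

As you set up the analyses, a little housekeeping is worthwhile:

1. Make sure the genome FASTA, promoter annotation and signal tracks all use the new assembly. If the signal is still on the old one, regenerate it from realigned reads or make that plot entirely in the old coordinates.
2. Remove peaks overlapping the ENCODE blacklist for the new assembly, and keep the primary chromosomes.
3. Use fixed windows for motif enrichment, typically 100 to 200 bp around transcription factor summits. Lift the summits separately as 1 bp intervals, because narrowPeak summit offsets are not updated during conversion.

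Keep the unmapped file, and record the chain file and the fraction lost in your methods. There is no need to rescue those intervals unless you later become interested in duplicated genes or centromeres themselves.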